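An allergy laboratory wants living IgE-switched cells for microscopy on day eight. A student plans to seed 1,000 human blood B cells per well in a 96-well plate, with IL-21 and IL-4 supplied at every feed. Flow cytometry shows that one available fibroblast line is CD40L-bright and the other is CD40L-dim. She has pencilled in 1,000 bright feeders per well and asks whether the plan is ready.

Which line should she choose?

She should start with the dim line. Switching to IgE requires IL-4, which can reduce survival in IL-21 cultures, especially under strong CD40L stimulation.

Should she also keep feeders sparse?

No. Cell number and expression per cell act differently. About 4,000 dim feeders per well should support considerably more growth than 1,000.

How should she supply the cytokines?

She should add IL-4 once, at seeding, titrating upward from 0.1 ng/mL, and replenish only IL-21. Because this advice rests on few clones, she should check live counts and IgE on both lines.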